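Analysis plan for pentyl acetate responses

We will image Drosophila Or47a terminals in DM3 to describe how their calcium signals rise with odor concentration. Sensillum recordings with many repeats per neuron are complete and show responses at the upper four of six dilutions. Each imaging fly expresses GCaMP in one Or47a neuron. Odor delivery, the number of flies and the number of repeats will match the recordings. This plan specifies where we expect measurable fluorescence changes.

Use the spike threshold as the working expectation, and predict no detectable signal at the two lowest dilutions. Imaging can outperform electrodes when it combines dozens of labeled axons, gaining up to √N in signal-to-noise for N axons. Here only one neuron fluoresces, so N is 1 and nothing is pooled to offset optical noise.

We will therefore average ΔF/F within each fly, compare it with solvent, and fit the usual concentration curve, concentrating on the upper four dilutions. The firing curve will be reported beside it.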